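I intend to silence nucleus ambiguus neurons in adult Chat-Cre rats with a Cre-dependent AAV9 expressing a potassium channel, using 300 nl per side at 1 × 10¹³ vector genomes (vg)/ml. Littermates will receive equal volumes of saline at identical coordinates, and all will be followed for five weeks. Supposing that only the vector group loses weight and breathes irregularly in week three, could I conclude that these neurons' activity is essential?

Most readers would ask about pipette damage, but your saline animals share the same tracks and volumes.

The harder problem is that your outcome is general illness, appearing long after a delivery vehicle enters life-sustaining tissue. Whenever a vehicle can do delayed harm, that harm may coincide with the intended action of its cargo. A control lacking both cannot tell them apart.

Your saline rats lack both channel and virus. In mice, AAV in the ventrolateral medulla is reported to produce sudden toxicity at two to three weeks, a concern even in simple tracing. Its cause is unknown and its extension to rats is a suspicion, but your supposed result would fit it. You could be crediting these neurons with an illness unrelated to their silence.

So add a reporter-only group matched for capsid, promoter and dose, and look for a dose that this group tolerates for all five weeks. For mouse tracing, diluting AAV9-CAG reporters about tenfold, to 1–2 × 10¹² vg/ml, and placing 50 nl at each of three sites reportedly avoids the trouble while labeling axons in cardiac ganglia. Pilot a few rats from there, checking weight, breathing and activity daily against preset humane endpoints, and verify that the channel still silences the cells. If the reporter animals decline too, lower the dose before interpreting anything.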